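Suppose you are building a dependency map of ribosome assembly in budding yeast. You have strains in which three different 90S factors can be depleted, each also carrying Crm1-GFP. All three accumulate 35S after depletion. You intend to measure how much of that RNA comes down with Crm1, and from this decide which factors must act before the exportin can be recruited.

Every arrow on your map will rest on a lost signal, so you first need a signal to lose. Reach for the familiar Tris, acetate, magnesium and Triton buffer, which behaves so well with assembly factors, and Crm1 may come down without any pre-rRNA at all. You could then mistake all three factors for recruitment requirements.

Use 15 mM Na2HPO4 and 10 mM NaH2PO4, pH 7.2, containing 150 mM NaCl, 2 mM EDTA, 50 mM NaF and 0.1 mm sodium vanadate, and protect the sample with protease and RNase inhibitors. Add two volumes to your cleared extract, with NP-40 Alternative ending at 0.2%. Give the beads two hours at 4°C, then four washes in that buffer at the same detergent concentration. You need not add Ran.

Begin with undepleted cells, where 35S, 27S and 20S should all exceed the untagged background. The recipe has only qualitative support, so establish its repeatability yourself. Then deplete, and compare bound 35S relative to input and captured bait. Depletion may itself remove later cargoes, so carry an undepleted positive control through every run before drawing an arrow.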